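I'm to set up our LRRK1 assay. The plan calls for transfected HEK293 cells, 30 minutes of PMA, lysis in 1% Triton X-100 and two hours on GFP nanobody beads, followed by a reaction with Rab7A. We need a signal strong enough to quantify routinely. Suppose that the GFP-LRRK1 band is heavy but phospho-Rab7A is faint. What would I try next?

I would have ample enzyme doing little work. Purification can preserve a protein's bulk without preserving its function, and scaling up then merely collects more of the same poor material. I should examine what the protein passes through.

Here that means Triton, which leaves LRRK1 recovery normal and its activity low, possibly by disturbing a multimer, though that remains a guess. I could waste weeks blaming the PMA or the construct.

So my next run would compare matched dishes in Triton and 0.3% CHAPS, with Triton-free washes and recombinant LRRK1 as the benchmark. Digitonin at 1% would serve too, but costs more. Activity per unit of LRRK1 should move towards the benchmark. Rab7A in the lysate will roughly halve with either milder detergent, which I can accept, because I'm choosing for activity on the beads.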